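Desalting on C18 resin is meant to clean up immune peptides for mass spectrometry. Yet it can leave you identifying fewer of them. Some are simply lost, but polymers and detergents also come through, and these probably hinder the survivors from forming the ions that the instrument detects.

Plasma analysts meet something similar. Removing most of the sodium can strengthen the signals of certain polar amino acids, even signals from their sodium-bound forms, probably because sodium suppresses ionisation. In both fields, what accompanies a molecule helps decide whether it is seen.

That brings me to the plan you sent.

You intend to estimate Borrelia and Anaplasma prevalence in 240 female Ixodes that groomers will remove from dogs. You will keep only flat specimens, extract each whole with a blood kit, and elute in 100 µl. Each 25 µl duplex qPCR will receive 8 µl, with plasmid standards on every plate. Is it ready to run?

Not quite. Your kit, like the resin, may pass along unwanted material, and nearly a third of each reaction will be extract. The plasmids escape that material, so they could look perfect while infected ticks read negative and your prevalence falls.

Choosing flat ticks won't protect you, because extracts of ticks that have attached can inhibit at any feeding stage. Expect any trouble to appear as complete loss of a target in some extracts, with normal Cq values elsewhere. Laboratories disagree about this, so test your own chemistry.

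You can try using less before resorting to further cleanup. Plan on duplicate 2 µl wells. First spike both targets into the master mix, and run 40–50 negative extracts at 2, 5 and 10 µl beside a spike-only control. Count failures separately for each target, and accept only a volume with none.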